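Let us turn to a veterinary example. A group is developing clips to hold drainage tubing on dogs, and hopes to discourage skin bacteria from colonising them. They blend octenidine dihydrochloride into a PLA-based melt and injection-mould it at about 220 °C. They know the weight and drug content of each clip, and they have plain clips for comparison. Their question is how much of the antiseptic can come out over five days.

Most of you would drop a clip into water, since the salt in the jar dissolves in it. The flaw is that the drug in the clip has been through the melt. That can leave it antimicrobial but only sparingly soluble, perhaps through loss of HCl. You might underestimate the releasable amount tenfold or more.

So build your test around heated drug. Give some powder the same time and temperature as the moulding. Mix 20 grams of Tween 20 with 980 grams of water, and find how much of that powder dissolves at 37 degrees. Divide the clip's load by that solubility and multiply by three. That is your minimum volume. Shake the clip in it and follow absorbance at 280 nanometres, with standards in the same medium and plain clips as blanks.

Keep water and broth going beside it, because a dog's tissue will probably receive less than detergent removes. And remember that the evidence is narrow and comes from printed parts. Test your own powder's solubility before and after heating.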